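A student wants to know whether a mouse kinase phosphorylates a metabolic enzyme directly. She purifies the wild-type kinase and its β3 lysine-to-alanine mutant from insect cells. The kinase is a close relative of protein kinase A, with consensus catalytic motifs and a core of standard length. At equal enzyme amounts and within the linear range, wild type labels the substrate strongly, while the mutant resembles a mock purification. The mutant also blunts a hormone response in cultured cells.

**1. When would a lysine mutant be a doubtful negative control?**

Doubt arises when a kinase, especially a DYRK, has unusual conserved motifs or large inserts in its core. The mutant may then retain something like half of normal activity, although how often this happens is unknown. Such an enzyme calls for assaying several different mutants and choosing one near background.

**2. Does this student need to do that?**

She does not. Her kinase has consensus motifs and an ordinary core, so removing the lysine is expected to leave very little activity. Her comparison with the mock agrees. She should keep the standard mutant and report its activity as 100 × (mutant − mock) / (wild type − mock), with her usual replicates.

**3. What can she conclude?**

The kinase phosphorylates this substrate in vitro. Loss of labelling with the identically prepared mutant argues against a co-purifying kinase being responsible. The blunted hormone response is a separate finding, which shows that the mutant interferes with the pathway. Her evidence that it is inactive comes from the enzyme assay.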